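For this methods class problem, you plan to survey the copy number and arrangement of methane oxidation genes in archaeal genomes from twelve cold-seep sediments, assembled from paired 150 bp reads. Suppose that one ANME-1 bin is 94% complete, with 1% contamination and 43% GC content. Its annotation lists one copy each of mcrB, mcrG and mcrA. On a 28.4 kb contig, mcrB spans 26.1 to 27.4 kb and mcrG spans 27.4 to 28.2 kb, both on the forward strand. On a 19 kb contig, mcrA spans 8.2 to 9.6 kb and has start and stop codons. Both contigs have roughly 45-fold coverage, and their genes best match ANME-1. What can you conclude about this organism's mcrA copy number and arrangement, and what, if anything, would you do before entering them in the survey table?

Does one annotated mcrA mean one copy, separated from mcrBG? That is the obvious reading, but these subunits are normally encoded together, with mcrA just after mcrG.

Could the mcrA contig belong to another organism? Matching coverage and taxonomy make that unlikely, although a related strain remains possible. Is the gene a fragment? It spans 9.6 − 8.2 = 1.4 kb with start and stop codons, so it has not been cut off by a contig end.

Could one ordinary operon simply straddle the two contigs? Then I would find mcrA near an end. Instead, it has 8.2 kb on one side and 19 − 9.6 = 9.4 kb on the other. If assembled correctly, it occupies a separate locus.

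Do I know what follows mcrG, then? I have only 28.4 − 28.2 = 0.2 kb, so the assembly stops just where another mcrA would lie. Two nearly identical copies could cause that break, because short read pairs cannot span a repeat of this length.

Don't the quality figures exclude that? No, one missing gene would barely affect completeness, and a collapsed duplicate adds no contamination. Doubled depth over one gene would also hardly shift a contig's average.

So what would I enter? I would record “at least one mcrA, assembled apart from mcrBG; copy number and arrangement unresolved.” Before finalizing it, I would remap the reads and check two things: whether the sequence and read mates beyond mcrG lead into mcrA, and whether mcrA depth approaches 2 × 45 = 90-fold while its flanks stay near 45. Both together would support two copies, whereas even depth and unrelated sequence after mcrG would favor a single, separate gene.

I lean toward a second copy completing an mcrBGA operon, with only moderate confidence until the reads are examined.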